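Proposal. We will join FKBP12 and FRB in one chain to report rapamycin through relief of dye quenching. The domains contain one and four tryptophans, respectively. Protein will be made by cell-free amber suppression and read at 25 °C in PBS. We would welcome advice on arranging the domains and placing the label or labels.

Review. The open choices determine what the dye can touch. Where a signal depends on contact quenching, the dye needs quenchers nearby, and they help only insofar as binding relieves their effect.

With FKBP12 leading, the dye would sit beside the poorer source of tryptophan, and the response would be smaller. Trying to compensate with a linker dye also costs response in this pair, possibly because the dyes keep quenching each other after rapamycin binds. Its success in some antibody sensors is no reason to adopt it.

Please specify a single N-terminal dye, followed by FRB and then FKBP12. Place one amber codon in a short leading tag, and try ATTO520 first. Allow about eight flexible residues before FRB and fifteen between the domains, with no dye in that linker. Purify through a C-terminal tag to remove truncated chains.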